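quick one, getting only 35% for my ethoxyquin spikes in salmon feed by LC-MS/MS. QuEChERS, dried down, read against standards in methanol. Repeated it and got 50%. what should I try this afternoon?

Skip the dry-down and add ascorbic acid. Ethoxyquin is an antioxidant and is easily lost to oxidation during extraction and evaporation, which fits low, variable recovery. Ion suppression from the oily feed is the next suspect, and methanol standards won't correct for it.

For the extraction, try 1 g of ground feed with about 100 mg of ascorbic acid, added before the spike. Wet it with 10 mL of water, shake with 10 mL of acetonitrile, then add citrate-buffered salts and spin. Clean up 1 mL with 150 mg of magnesium sulfate and 50 mg of C18, leaving out PSA because it removes the ascorbic acid. Dilute at least tenfold into amber vials and inject promptly. Make fresh standards, with roughly 0.1 mg/mL ascorbic acid in both the standards and the diluent.

To locate the loss, run duplicates of unspiked feed, feed spiked before extraction, and final extract spiked just before injection at the equivalent concentration. Also take one aliquot of the spiked feed extract through your usual dry-down. Subtract the unspiked result throughout.

If only the dried aliquot is low, evaporation is the culprit. If the final extract spike reads low against solvent standards, you have suppression, so dilute further or calibrate in matrix. If the spike added before extraction is low against the one added afterwards, the loss is in extraction or cleanup, so try a second acetonitrile extraction to recover what stays in the fat.

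Look at the unspiked feed first. Salmon feed can already contain ethoxyquin at mg/kg levels from treated fishmeal, which makes recovery of a small spike meaningless and can saturate the detector. Spike at two to three times any substantial background, and dilute into the linear range.

Aim for 70 to 120% with duplicates that agree. If you're still short, use standard addition to the feed before extraction for today's samples, and order deuterated ethoxyquin to add at the start of future batches.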